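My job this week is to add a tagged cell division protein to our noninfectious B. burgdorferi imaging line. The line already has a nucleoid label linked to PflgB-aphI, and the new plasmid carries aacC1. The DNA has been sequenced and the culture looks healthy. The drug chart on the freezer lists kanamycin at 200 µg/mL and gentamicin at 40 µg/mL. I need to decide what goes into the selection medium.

I can't simply combine the chart's doses. PflgB-aphI can make cells about four times as tolerant of gentamicin, so my untransformed line could grow at 40 µg/mL. I'll leave kanamycin at 200 and raise gentamicin to at least 80 µg/mL. That figure rests on limited evidence, so first I'll test twofold dilutions on this exact line beside unmarked and aacC1 controls. I want a dose that stops my line while sitting well below what stops the aacC1 control. A no-DNA culture will accompany the whole selection.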